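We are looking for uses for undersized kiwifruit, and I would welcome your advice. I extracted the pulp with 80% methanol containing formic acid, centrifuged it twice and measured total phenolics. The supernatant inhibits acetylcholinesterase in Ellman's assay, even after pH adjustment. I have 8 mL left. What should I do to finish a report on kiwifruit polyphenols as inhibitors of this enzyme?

First find out whether protein came through with them. In apple, thaumatin-like protein survives similar extraction, and that fraction inhibits both monoamine oxidase A and acetylcholinesterase. Spinning twice will not remove dissolved protein. Kiwifruit also contains thaumatin-like protein, although the apple evidence cannot tell us whether it matters in your extract.

1. Run the equivalent of 20–35 mg of pulp on a reducing 15% SDS gel, with a sample buffer control. Apple's Coomassie band lies near 33 kDa, but inspect the whole lane.

2. If you see protein, inject 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Follow absorbance at 280 nm.

3. Continue well past one column volume to catch retained polyphenols. Recover the last pool with 1 mL of 1 M NaOH, neutralising immediately to limit degradation.

4. Repeat the gel and phenolic measurement on the pools.

5. Test the starting extract and every fraction against matching buffers. Base your polyphenol claim on the pools without protein, and report protein potency separately.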